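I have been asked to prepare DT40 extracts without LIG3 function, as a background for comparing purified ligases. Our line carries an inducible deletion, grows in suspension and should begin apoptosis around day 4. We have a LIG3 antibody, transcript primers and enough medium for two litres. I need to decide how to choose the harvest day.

What I must deliver is the absence of an activity, yet my handiest tools only tell me which molecules are present. Things can stay visible after they stop working. In ageing mutant flies, a membrane stain shows nerve branches at full length, or longer, while their synapses deteriorate.

The antibody could be my membrane stain. If it overstates working LIG3, I will keep postponing the harvest and end up extracting dying cells. In DT40, ligation can indeed collapse by days 2 to 3 while the band lingers. Nobody knows why, and not every lab finds the same, so I need a pilot.

I will sample induced and control cultures daily through day 5, plus day 3.5, scoring apoptosis each time. Whole-cell extract will do, since its plasmid joining mainly reflects LIG3, although LIG1 and LIG4 support repair in living cells. I will incubate 0.5 to 2 µg with 50 ng of cohesive-ended linear plasmid for an hour at 25°C, then run a gel. Depleted extract should stay inactive at 5 µg and recover with about 5 ng of purified LIG3. I will harvest once joining bottoms out and before apoptosis rises, probably on day 3, band or no band.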